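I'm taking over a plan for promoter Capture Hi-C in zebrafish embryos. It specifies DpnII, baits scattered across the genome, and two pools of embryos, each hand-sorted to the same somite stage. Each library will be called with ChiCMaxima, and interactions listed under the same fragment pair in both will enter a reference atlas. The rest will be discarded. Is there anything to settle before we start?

Most people would ask about developmental mismatch between pools, but sorting by somite stage covers that. I'm more concerned that entry to the atlas depends on hitting one tiny interval twice. When a grid is finer than the data can support, repeated estimates of one location fall into different cells by chance.

Here the cells are DpnII fragments, typically a few hundred bases long, and the data are the few ligation products recovered for each. I suspect that many shared loops would be called on nearby fragments and thrown away, leaving well-connected promoters looking isolated.

In promoter Capture Hi-C elsewhere, good replicates can match exactly on under 10% of ChiCMaxima calls. Other callers reach as much as half, without necessarily being more accurate. Results are mixed across labs, and I can't assume that those figures transfer to fish embryos, so I'll add a check before anything is discarded.

For each call, I'll measure the gap to that bait's nearest call in the other pool, and I'll overlay quantile-normalized, smoothed profiles. If my suspicion holds, gaps should cluster at short distances and unmatched calls should sit on shared peaks. I'll then choose a tolerance from the gaps. Twenty kilobases is a reasonable start, even with a four-base cutter. The atlas will keep calls supported within that distance in both pools, give exact and tolerant agreement with denominators, and warn that a 20 kb match can't name an individual enhancer.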